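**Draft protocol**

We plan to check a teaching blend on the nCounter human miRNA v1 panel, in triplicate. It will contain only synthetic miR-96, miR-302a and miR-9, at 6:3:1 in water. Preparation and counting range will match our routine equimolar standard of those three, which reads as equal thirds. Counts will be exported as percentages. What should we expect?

**Comments**

Inferring proportions after a recognition step invites distortion, because poorly recovered sequences surrender their share to others. Something similar, of unresolved cause, depletes designs when a balanced DNA pool is cloned. This very panel can miss miR-124 when qRT-PCR indicates that it dominates induced neurons. There, one must assay it on biological expectation, estimate its counts from anchor miRNAs and recompute the shares.

Such distortion requires unequal recovery among the species present. Your standard keeps its proportions through the same process and includes every ingredient, so that condition is absent. Expect about 60%, 30% and 10%.

1. Run the triplicates as drafted.
2. Subtract background and normalise to the positive controls.
3. Divide each count by the sum of the three, and report means and spread directly.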